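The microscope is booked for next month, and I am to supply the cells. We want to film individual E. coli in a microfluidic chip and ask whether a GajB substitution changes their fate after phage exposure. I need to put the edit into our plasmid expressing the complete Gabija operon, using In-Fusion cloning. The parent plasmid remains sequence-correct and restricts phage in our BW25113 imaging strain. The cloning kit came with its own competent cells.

Using the kit's cells would be automatic, but I know nothing about how they cope with active Gabija. If it harms them, the colonies I recover may be those with disabled operons. Moving such a plasmid into BW25113 would carry the damage along, and I would film a defence failure unrelated to my edit.

I will therefore transform the reaction straight into the imaging strain, accepting fewer colonies in return for a host that maintains the system. The evidence for this precaution is limited and comes from BREX, so the kit's strain might be fine. I could check by giving both strains a wild-type assembly and comparing the fractions of intact, active clones.

I will build the wild type alongside the mutant anyway, sequence several plasmids from end to end and freeze verified clones in BW25113. Scattered inactivating changes in both builds would send me to another host before I picked more colonies. Before filming, I will run plaque assays in biological triplicate against wild type, empty vector and a gajB deletion.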